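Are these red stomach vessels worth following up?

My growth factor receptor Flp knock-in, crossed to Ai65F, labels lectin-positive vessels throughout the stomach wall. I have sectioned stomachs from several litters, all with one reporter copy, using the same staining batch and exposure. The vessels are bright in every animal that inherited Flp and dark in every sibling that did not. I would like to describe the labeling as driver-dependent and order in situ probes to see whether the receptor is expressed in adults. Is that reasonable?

Yes, go ahead. The time to distrust this picture is when Ai65F vessels in the gut, trachea or bladder have not been compared with the same organ from mice lacking Flp. The reporter can make tdTomato in those places unaided, and the result looks convincingly specific.

Your siblings without Flp already provide that comparison. They share the organ, reporter dose, staining and exposure, and their vessels are dark. Reporter background therefore does not explain your signal.

Show both genotypes side by side and write, "Gastric vessels were labeled in a Flp-dependent manner." Then run the in situ hybridization with a vessel marker, scoring both red and unlabeled cells. Transcript in the red vessels would support adult expression. If it is absent, earlier expression is a legitimate possibility to test, because recombination is permanent and your label requires the driver. Transcript in unlabeled cells will show how much the cross misses, which can differ greatly between tissues. You need no further breeding before ordering the probes.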